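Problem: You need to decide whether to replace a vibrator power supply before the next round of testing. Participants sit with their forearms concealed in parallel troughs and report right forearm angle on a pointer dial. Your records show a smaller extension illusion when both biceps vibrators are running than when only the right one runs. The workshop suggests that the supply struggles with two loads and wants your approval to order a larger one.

Before ordering, repeat the comparison with the left forearm swung outward about 90°, keeping its elevation unchanged. Even perfect equipment should give an illusion about 2–3°, or a fifth, smaller when both parallel arms are vibrated. The brain appears to compare spindle signals from aligned arms, although only one is being reported. Outward rotation largely abolishes that effect, whereas an overloaded supply would be overloaded in either posture.

1. Schedule four conditions, combining parallel or outward posture with the left vibrator on or off. Always run the right vibrator, and shuffle three or more repeats of each.

2. Equalise spindle history by having participants tense both arms' flexors at the test angle for three seconds, at 30–50% effort. Read the dial, apply 70–80 Hz at about 1 mm for 30 seconds, and read it again before stopping.

3. Wait for baseline readings to return between trials. Thirty seconds of rest can leave most of the illusion in place.

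4. Using angles above horizontal, compute illusion = baseline − vibrated, then reduction = one-arm illusion − two-arm illusion, per person and posture. Test the posture-by-vibration interaction with repeated measures. Use the spread of pilot paired differences to choose a sample that can detect 2°.

5. Confirm that the left vibrator remains effective after rotation by collecting judgements of the left arm itself. Its illusion should be similar in both postures.

6. Take a judgement with both parallel arms vibrating, then another after 30 seconds with the left vibrator either stopped or still running. The latter allows for drift, and stopping should add roughly 3° of extension relative to it.

If the shortfall mostly vanishes with rotation, it gives you no reason to replace the supply. If it persists, measure vibration frequency and amplitude under both loads. Treat the expected sizes as approximate, since they are poorly established beyond young men's hidden, stationary right arms.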